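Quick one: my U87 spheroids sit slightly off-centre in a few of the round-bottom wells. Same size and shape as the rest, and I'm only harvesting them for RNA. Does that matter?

No, that doesn't matter for RNA. Spheroids often settle slightly off-centre or shift when the plate is moved, and since yours match the rest in size and shape, you can harvest them all as usual. Just check where each one sits before removing the medium so you don't aspirate it.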